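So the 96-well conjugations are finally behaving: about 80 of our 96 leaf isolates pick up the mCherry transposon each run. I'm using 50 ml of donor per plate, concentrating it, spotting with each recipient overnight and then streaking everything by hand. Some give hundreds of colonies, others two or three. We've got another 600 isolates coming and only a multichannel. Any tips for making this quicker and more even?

I'd replace the hand streaking with spotted dilutions first. You only need a few good clones per isolate, so uneven yields matter little, and much of that variation is probably strain biology.

1. Group isolates by growth rate so each plate is ready together. Read the ODs and roughly adjust only the outliers.
2. Grow one late-log donor batch, wash off the antibiotic and dispense from a reservoir. Try a half and a quarter of your usual amount on one plate before scaling up.
3. Mix donor and recipient in the wells, then spot 5 to 10 µl onto well-dried rectangular agar plates. Agar-filled wells make recovery easier and keep spreaders apart.
4. Resuspend each mating in 100 µl and spot 5 µl each of neat, 1:10 and 1:100 onto selective agar with your usual donor counterselection. Save the remainder in glycerol.
5. Pick two fluorescent colonies per isolate, restreak once and freeze. Keep both, since insertion sites can affect fitness.
6. For blanks, plate the saved remainder first. Then repeat the failures together, varying the donor ratio and mating time. Include less donor as well as more, since excess RP4 donors can kill some recipients through repeated mating.

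Your 600 isolates fit on seven plates, with room for a reliable recipient and a donor-only control on each. Spot them all on the selection antibiotic beforehand, because naturally resistant isolates will need another marker.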